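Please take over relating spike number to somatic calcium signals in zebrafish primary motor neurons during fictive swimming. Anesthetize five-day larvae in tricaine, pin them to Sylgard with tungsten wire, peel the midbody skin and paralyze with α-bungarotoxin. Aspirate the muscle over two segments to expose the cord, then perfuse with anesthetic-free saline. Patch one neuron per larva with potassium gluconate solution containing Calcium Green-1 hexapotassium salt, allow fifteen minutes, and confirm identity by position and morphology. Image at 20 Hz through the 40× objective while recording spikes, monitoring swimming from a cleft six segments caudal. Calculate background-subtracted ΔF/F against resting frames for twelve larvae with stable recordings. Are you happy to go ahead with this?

For this preparation to work, the larvae must produce motor output while staying still. Tricaine suppresses spiking, but it washes out in the anesthetic-free saline, with the fifteen-minute loading period adding recovery time. α-Bungarotoxin blocks muscle receptors almost irreversibly while leaving the swimming circuit largely intact. The cleft electrode records motor axons, so paralysis will not remove its signal, and the delay across six segments, roughly several milliseconds, is small beside a 50 ms frame.

The indicator form suits the delivery method. The hexapotassium salt is membrane-impermeant and should fill a small soma well within the loading period. Dye spilled during the approach could inflate resting fluorescence, but perfusion and background subtraction address that. I take the internal solution to be a normal imaging recipe, since nothing you describe suggests heavy additional calcium buffering.

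Calcium Green-1 has high affinity, so it will prolong transients and may compress responses to long bursts. Imaging at 20 Hz also cannot separate individual spikes or fast swim cycles. These would be serious limitations if we were inferring spike times or absolute calcium from fluorescence. Here, the electrode supplies the count, and transients lasting roughly hundreds of milliseconds or longer will span several frames. Any flattening at high counts is part of the relationship being measured under these loading conditions.

Primary motor neurons are recruited mainly during vigorous swimming, so some bouts will contain few spikes or none. The patch recording identifies those bouts, which usefully show whether synaptic drive alone produces a somatic signal. It also lets me verify that resting frames follow a quiet period, while the dye fill supports identification by axon trajectory.

I am happy to go ahead as planned, and fairly confident that none of these risks will prevent us from relating spike number to somatic ΔF/F.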